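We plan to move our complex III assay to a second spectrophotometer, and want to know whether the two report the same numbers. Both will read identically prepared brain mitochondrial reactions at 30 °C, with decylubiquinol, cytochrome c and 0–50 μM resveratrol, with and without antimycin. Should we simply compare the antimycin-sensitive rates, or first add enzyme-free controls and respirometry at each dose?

Temperature differences often spoil such comparisons, but you're holding both instruments at 30 °C. What catches the eye is a redox-active compound in a subtraction assay, where competing reactions can make the blocked sample a poor blank. Resveratrol can raise the insensitive rate under an unchanged total, probably by nonspecific electron transfer, so the difference falls without proving inhibition. Anyone attributing that fall to the enzyme must see which rate moved.

You, however, are asking only whether two machines agree. Any side reaction belongs to the mixture and will occur equally in both, so it can't create a disagreement. Just compare the sensitive rates. Run matched pairs in alternating order, plot the between-instrument difference against the pair's mean, and accept the second machine if the differences fall within a tolerance chosen beforehand.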